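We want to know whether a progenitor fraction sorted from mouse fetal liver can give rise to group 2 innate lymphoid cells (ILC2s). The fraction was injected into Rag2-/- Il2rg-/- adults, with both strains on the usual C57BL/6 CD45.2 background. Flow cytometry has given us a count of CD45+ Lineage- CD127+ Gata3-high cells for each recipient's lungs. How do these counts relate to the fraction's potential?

Rag2-/- Il2rg-/- lungs can hold a few Lineage- CD127+ cells of their own, some Gata3-high. With a shared CD45 allele, it follows that:

Observed count = donor cells + host cells.

A positive count is therefore possible with no donor contribution. Because the host cells lack ST2 and CD25, requiring both should bring the second term near zero. Verify this in identically conditioned, untransplanted mice, then credit the graft only with double-positive cells clearly exceeding that baseline. Evidence for the host term is limited and varies between laboratories, so measure it in your colony.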